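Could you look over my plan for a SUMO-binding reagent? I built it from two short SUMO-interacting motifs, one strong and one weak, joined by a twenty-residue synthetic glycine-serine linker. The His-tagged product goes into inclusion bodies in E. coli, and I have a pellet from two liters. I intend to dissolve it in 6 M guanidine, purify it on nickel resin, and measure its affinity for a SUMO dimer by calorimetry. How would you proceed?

I would use guanidine as you propose. Denaturation can do lasting harm when local structure holds two motifs in position for simultaneous binding, because that structure may not recover. Your motifs are joined by a glycine-serine linker, which is truly flexible and has no such structure to recover.

Dissolve the pellet, clarify it, and run the column under denaturing conditions. Dialyze the product and the SUMO dimer separately into matching buffer, spin out any precipitate, and measure both concentrations. Then run the titration with a heat-of-dilution control and fit it as usual.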